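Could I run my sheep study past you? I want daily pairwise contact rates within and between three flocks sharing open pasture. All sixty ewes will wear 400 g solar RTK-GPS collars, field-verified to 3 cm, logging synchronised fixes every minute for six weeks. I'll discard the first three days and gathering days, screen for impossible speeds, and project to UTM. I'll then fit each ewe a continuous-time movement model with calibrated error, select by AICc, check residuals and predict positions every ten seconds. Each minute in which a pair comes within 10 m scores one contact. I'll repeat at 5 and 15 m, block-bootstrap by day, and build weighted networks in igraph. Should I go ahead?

I am looking for a way these networks could be wrong even with accurate fixes and clean residuals. Position error is an unlikely route, because 3 cm is tiny beside even the 5 m threshold, and synchronised fixes prevent false encounters caused by clock offsets. The collars weigh roughly 1% or less of an adult ewe, and dropping the first days and gatherings removes the obvious artificial behaviour.

What the residuals cannot check is the path between fixes. Each ewe is modelled separately, and her predicted track will be smoother than her real one, so a brief approach could be missed or invented. That would worry me with fixes a quarter of an hour apart. Here, a grazing ewe moves roughly a few metres to ten metres between fixes, and faster travel is usually fairly straight. Errors should mostly affect marginal passes. These matter more for rare encounters between flocks, but the 5 and 15 m analyses should reveal whether the pattern depends on borderline distances.

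I also wondered whether predicting every ten seconds would inflate the counts, but each pair can score only once per minute. Two ewes resting together for an hour will score sixty, so the weights represent minutes containing proximity, which is what you defined and a sensible basis for a network. Shared water or shade could bring flocks together without any social attraction, yet those are still real contacts for your question. Collaring all sixty ewes leaves no unobserved partners among them, and resampling whole days preserves the dependence among pairs and within daily routines.

None of these risks seems large enough to justify altering the design. I am fairly confident that it will measure daily contact rates as you have defined them, and I would go ahead as planned.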